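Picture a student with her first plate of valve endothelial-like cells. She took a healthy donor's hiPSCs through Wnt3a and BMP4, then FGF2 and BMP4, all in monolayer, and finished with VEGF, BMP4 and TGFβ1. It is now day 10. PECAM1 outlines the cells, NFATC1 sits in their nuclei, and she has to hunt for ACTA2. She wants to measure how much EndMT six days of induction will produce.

Most of you would trust those pictures and induce half the wells. But what happens to the other half? By day 16, they may have lost both endothelial markers unprompted. BMP4 and TGFβ1 promote EndMT and have probably set it in motion already. She would compare two mesenchymal cultures and call her induction feeble.

So have her go back to day 4 and leave those two factors out. She plates 100,000 progenitors per square centimeter on Matrigel, in E6 with 100 ng/mL VEGF-165 and no FGF2. They get 10 µM Y27632 for a day, and fresh medium every two days. VEGF is enough for these progenitors. At day 10, she switches the induced wells to 100 ng/mL FGF2 and 50 ng/mL TGFβ1. The controls keep all their VEGF.

When does she judge the cells? She judges them on day 16, looking for cobblestones, PECAM1 and nuclear NFATC1 in the controls. Not every lab gets the same outcome, and some cultures drift only after several passages, so follow your own uninduced cells over time.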